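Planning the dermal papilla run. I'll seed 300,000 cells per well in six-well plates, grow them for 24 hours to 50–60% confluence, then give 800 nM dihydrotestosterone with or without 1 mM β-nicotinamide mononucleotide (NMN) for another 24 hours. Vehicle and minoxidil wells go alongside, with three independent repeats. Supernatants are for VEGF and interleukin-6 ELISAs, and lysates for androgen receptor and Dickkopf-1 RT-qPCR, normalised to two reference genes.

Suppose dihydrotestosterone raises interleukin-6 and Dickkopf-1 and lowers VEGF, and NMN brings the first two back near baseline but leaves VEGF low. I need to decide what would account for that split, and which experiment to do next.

Let's ask what else each ingredient does. Could 1 mM NMN simply injure the cells? That dose is generally tolerated for 24 hours, and buffered medium should absorb its acidity. Reversing interleukin-6 would take substantial cell loss, which should depress VEGF further and would not readily explain lower normalised Dickkopf-1. Toxicity is therefore unlikely.

The steroid's solvent is covered by our vehicle wells, while plastic and serum should bind dihydrotestosterone and VEGF similarly with or without NMN. Our subconfluent cells are still dividing, so growth inhibition could lower VEGF per well, but probably only modestly in one day.

NMN and its breakdown products also feed NAD metabolism, which can influence HIF-1α and hence VEGF. Without NMN alone, we cannot distinguish failed rescue from rescue offset by independent suppression.

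Our likeliest reading is selective action: NMN dampens inflammatory or stress signalling supporting interleukin-6 and Dickkopf-1, while VEGF falls through a separate branch. General androgen receptor blockade should restore all three. Next, we should cross dihydrotestosterone with NMN, including NMN alone, and add an enzalutamide comparison. We would measure VEGF mRNA, secretion per viable cell and nuclear NF-κB. If enzalutamide restores VEGF while NMN alone leaves it unchanged, we have support for an androgen-dependent branch that NMN misses.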